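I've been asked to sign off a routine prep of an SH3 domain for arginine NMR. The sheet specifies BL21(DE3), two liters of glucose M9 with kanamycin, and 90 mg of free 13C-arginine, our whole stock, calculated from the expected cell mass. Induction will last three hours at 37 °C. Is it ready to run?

I notice that the quantity assumes perfect bookkeeping by the cells. When an organism can both make a building block and put it to other uses, supplying exactly what the product needs may leave much of the product homemade. Here we're trusting feedback inhibition to keep unlabeled arginine out, at only 45 mg/L. I could lose the entire stock on a weak spectrum.

I can't get the right dose by reasoning, but I know that incorporation can be sigmoidal in this medium: low up to around 40 mg/L, and over 85% at 80–120 mg/L. Nobody is sure why. We would be at the foot of the rise.

I'll change the sheet to 100 mg/L, which allows 900 mL in total. Since other labs' experience is mixed, I'll use 50 mL as a pilot, check its enrichment by mass spectrometry, and only then commit the remaining 850 mL.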